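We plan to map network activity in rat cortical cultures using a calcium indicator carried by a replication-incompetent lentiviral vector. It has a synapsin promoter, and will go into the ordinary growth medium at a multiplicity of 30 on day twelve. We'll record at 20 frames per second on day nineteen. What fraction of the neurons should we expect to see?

Your multiplicity counts particles put into the well, and they still have to cross whatever the cells have built around themselves. A generous dose can do little for a sheltered target. Bacteria in implanted catheter pieces can survive an otherwise effective antibiotic, probably because tissue blocks the tube and the drug scarcely reaches them.

For your neurons, the probable shelter is the hyaluronan-rich matrix that accumulates as they mature. Expect roughly two-thirds to be transduced, though this will vary with the construct. The rest will fire unseen, and your map will lack their connections.

Many of those cells can be transduced if you include hyaluronidase, which causes no detectable extra death at 10–30 U/mL. The upper dose should bring you to around four-fifths or a little more. Make a fresh 90 U/mL solution in complete medium, dilute it threefold into the well as you add vector, and wait at least two days before feeding. Because hyaluronan influences synapses, compare activity with and without enzyme in sister wells, and reduce or omit it if firing changes.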